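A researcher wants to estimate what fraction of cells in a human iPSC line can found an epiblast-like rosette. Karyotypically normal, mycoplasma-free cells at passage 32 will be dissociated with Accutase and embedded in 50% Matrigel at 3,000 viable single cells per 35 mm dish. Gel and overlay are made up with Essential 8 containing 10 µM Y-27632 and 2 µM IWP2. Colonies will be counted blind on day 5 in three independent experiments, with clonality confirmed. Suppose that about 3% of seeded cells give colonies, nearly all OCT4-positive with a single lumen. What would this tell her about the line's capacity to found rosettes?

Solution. Three per cent of 3,000 is about 90 colonies per dish, enough for a reasonably precise count. That figure is the product of two probabilities: that a seeded cell survives and proliferates, and that its descendants then organise into a rosette. Since nearly every colony is OCT4-positive with one lumen, the second is high among survivors, and almost all the shortfall lies in the first.

Miscounting is an unlikely explanation, given blind scoring, confirmed clonality and three experiments. A defective culture is also unlikely with a normal karyotype and no mycoplasma. IWP2 blocks Wnt secretion, but primed cells do not need Wnt to self-renew, and the OCT4 staining gives no sign that differentiation is draining the count.

The seeding conditions are harder to dismiss. Essential 8 is a lean, albumin-free medium whose dependable performance comes mostly from clumps or fairly dense cultures, where cells touch neighbours and condition their surroundings. Here a few thousand cells are spread through a whole dish and held apart by gel. Y-27632 suppresses the contraction-driven death that follows dissociation, but it does not replace secreted survival factors or cell contact. On a flat surface cells can also migrate and rescue one another, which embedding largely prevents. Healthy lines can clone at only a few per cent in such sparse conditions and do several times better with more support, although results differ between labs on how much albumin or a cloning supplement adds to Y-27632 alone. Reading colony yield as the frequency of competent cells requires that every competent cell gets its chance, and that is doubtful here.

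The result would thus show that at least about 3% of cells can found a rosette, and that nearly all clones that grow do so. It would not show that the other 97% lack the capacity. I am fairly confident that survival is the main limit, although these counts cannot prove it. She should report 3% as the rosette-forming efficiency under these conditions and, before attributing it to the line, repeat the same seeding with conditioned medium or a cloning supplement to see whether it rises.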